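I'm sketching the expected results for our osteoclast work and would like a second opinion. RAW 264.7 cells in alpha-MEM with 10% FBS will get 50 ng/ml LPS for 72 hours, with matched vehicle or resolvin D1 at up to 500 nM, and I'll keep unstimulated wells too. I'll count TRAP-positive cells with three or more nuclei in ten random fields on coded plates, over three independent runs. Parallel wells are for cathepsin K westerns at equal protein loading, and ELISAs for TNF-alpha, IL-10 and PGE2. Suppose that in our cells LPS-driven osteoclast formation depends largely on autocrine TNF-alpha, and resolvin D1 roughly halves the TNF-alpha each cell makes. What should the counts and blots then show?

We can begin with what the count assumes. Scoring TRAP-positive cells with three nuclei comes from marrow cultures driven through RANKL, where that appearance usually means an osteoclast. RAW cells are a dividing macrophage line, and LPS can produce multinucleated, weakly TRAP-positive cells that resorb little bone. We are supposing that these cells do form osteoclasts through TNF, so such lookalikes should mostly add background, though a claim about resorption would need a pit assay.

Next, does halving TNF halve its effect? LPS-stimulated RAW cells can accumulate roughly nanograms to tens of nanograms per millilitre, so the response may be partly saturated. To abolish the inhibition, however, the halved output would have to remain saturating throughout the period that drives differentiation. A blunted reduction seems likelier, and partial TNF neutralisation would show where we sit on the curve.

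Could resolvin simply damage the cells? It would have to remove a substantial fraction to mimic this effect, which is unlikely at 500 nM or less with matched vehicle. Cell loss alone also wouldn't lower cathepsin K at equal protein loading.

So we should sketch few osteoclasts and weak cathepsin K without stimulation, a clear rise in both with LPS, and a concentration-dependent fall in both with resolvin D1. At the top dose, both should remain above the unstimulated level. We shouldn't promise exactly 50%, and counts may fall further than the bands, because reaching three nuclei requires fusion while mononuclear cells can also make cathepsin K.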